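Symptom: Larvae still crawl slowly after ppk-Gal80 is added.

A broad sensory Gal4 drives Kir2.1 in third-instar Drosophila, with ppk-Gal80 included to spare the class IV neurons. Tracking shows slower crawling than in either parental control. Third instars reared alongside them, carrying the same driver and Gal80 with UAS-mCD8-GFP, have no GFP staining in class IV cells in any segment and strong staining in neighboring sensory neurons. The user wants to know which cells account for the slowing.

Attribute the slowing to the driver's remaining cells. Residual silencing of a spared group arises when its Gal80 supply is too low for the Gal4 present, and a line made from a co-expressed gene can then work better. Your staining already addresses that possibility, because class IV cells lack reporter with this driver, at this stage, in every segment. Keep ppk-Gal80. List the cell types that retain GFP, silence them with narrower drivers, and repeat the tracking with parental controls to find which ones affect speed.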